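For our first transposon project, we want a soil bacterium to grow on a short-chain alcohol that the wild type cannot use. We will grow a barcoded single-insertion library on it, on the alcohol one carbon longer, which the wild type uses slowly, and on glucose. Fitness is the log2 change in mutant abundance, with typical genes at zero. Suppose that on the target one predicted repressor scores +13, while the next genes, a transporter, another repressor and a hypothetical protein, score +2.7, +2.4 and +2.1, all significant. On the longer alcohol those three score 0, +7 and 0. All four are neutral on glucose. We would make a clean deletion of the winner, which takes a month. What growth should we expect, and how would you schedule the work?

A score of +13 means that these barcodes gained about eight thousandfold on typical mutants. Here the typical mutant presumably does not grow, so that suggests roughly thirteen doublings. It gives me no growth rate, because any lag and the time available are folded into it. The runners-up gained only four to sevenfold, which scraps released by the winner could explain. But would scraps explain all three equally well? The transporter and hypothetical protein do nothing on the longer alcohol, whereas the second repressor scores +7 there and zero on glucose. That is independent evidence that it holds back something used in alcohol metabolism, and enzymes often accept neighbouring chain lengths.

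Why, then, only +2.4 on my target? Every one of those mutants still has the first repressor. If the two control different steps, such as oxidising the alcohol and assimilating the product, releasing the second would achieve little while the first stays shut. Equally, the winner could be crawling along against the second block and still dominate a pool that cannot grow. A library with one insertion per cell never tests both losses together.

So I expect that the winner's deletion may grow only slowly, perhaps barely, and that the double is the better bet, though these scores cannot prove it. Finding that out before ordering a second construct would waste a month.

I would confirm that several independent insertions support each repressor, then start both deletions together and make the double as soon as either is verified, whether or not that single grows. I would compare all three with wild type for lag, rate and final density on both alcohols, keeping a single only if it matches the double.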